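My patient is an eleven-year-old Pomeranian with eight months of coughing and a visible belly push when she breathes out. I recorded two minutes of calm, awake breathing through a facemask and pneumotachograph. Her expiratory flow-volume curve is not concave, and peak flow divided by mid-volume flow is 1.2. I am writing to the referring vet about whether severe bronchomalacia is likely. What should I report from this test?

Severely affected dogs can produce such recordings by pushing most air out early, then exhaling a trickle for roughly three quarters of expiration. Mid-volume falls within the fast phase, so 1.2 is no reassurance.

Replot five to ten steady breaths against time. Calculate the share of expiration remaining once flow falls from its peak to below 25% of it, ending at the next sustained inspiration. Report the median. Above 0.14 is suspicious if leaks and pauses are excluded. That cutoff is provisional, and bronchoscopy is needed to settle the diagnosis either way.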